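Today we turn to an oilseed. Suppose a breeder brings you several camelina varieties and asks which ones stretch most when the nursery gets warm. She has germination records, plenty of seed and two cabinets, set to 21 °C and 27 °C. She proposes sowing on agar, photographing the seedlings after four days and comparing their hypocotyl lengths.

The usual approach is to use fairly bright, long days to keep the controls short, but that light can suppress the very response you want. Columbia Arabidopsis warmed from germination more than doubles its length at about 10 μmol m⁻² s⁻¹. Expect to lose half that response at 40 and most of it at 100. Yet 100 works very well after a cool start, and in short days warmth can triple length even at 150. You therefore choose light level, timing and day length together.

Those figures have a slim basis even in Arabidopsis, and 10 may not be the best value. For camelina, they only tell you what to try.

Begin with a reference variety at 10, 40 and 100 in long days, warmed from germination alongside cool controls. Add a treatment at 100 with four days at 21 °C, after which half the plates spend four days at 27 °C. Add seven days of 8-hour light at 150. Choose a responsive combination relevant to the nursery.

Grow Columbia and its cry1 mutant alongside. If the mutant responds strongly in long days while Columbia hardly does, dim the lamps or start cool. Expect their order to flip when you do. Nobody knows why, so never carry a genotype ranking between regimes.

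If your interest is phytochrome, avoid cryptochrome input with four days of pure red light at 10, and test both short and long days. Match your Arabidopsis controls to the regime. Continuous red leaves phyB almost unresponsive and pif4 with about 40% of normal. White-light transfer leaves pif4 almost unresponsive and phyB with about a third.

Finally, measure 30 or more seedlings per group, in three biological replicates. Subtract the cool mean from the warm mean, divide by the cool mean, and multiply by 100. Divide each variety's result by the reference's. Give the breeder millimeters as well, since an already tall variety scores lower for the same added growth.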